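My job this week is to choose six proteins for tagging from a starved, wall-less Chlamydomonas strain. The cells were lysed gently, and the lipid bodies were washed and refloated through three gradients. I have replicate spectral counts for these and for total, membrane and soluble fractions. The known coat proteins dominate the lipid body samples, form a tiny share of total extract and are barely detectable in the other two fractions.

Would ratios mislead me here? They can in crude, harshly broken material, where contamination and perhaps shedding leave real coat proteins unenriched. There I would let abundance alone qualify candidates and would not judge the preparation or set cutoffs by a marker's ratio.

Our known coat proteins, however, are strongly enriched against every control, so I'll use enrichment as usual. I'll calculate length-normalized shares, divide the lipid body share by each control's, flag absences, and pick six well-detected proteins enriched throughout. Then I'll check the fusions against a neutral lipid stain.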